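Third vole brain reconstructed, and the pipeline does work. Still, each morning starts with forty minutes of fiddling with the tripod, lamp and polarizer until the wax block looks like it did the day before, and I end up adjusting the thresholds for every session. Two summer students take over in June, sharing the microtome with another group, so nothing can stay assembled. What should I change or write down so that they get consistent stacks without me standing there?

Replace the tripod with one rigid, removable frame carrying the camera, lamp and polarizers, seated against fixed stops or locating pins at the microtome. It then lifts off whole and returns to the same position. Add a black hood to exclude daylight, tape the focus and polarizer rings, and save manual exposure and white balance as a camera preset. If you photograph the wax's reflection near Brewster's angle, lock and record the lamp angle, since a few degrees can change contrast or even swap gray and white matter brightness.

Start each session by photographing a gray card and ruler at the block face. Have the pipeline normalize to those, so one threshold should hold. Check a spare cut block too, since the card can miss angle errors.

Write a one-page checklist with a setup photo, the settings, block orientation, stopping position, file naming and a log of missed sections. Include a reference image and a pass limit, such as card brightness within 5 percent. In May, have someone follow it unaided, and rewrite wherever they get stuck.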